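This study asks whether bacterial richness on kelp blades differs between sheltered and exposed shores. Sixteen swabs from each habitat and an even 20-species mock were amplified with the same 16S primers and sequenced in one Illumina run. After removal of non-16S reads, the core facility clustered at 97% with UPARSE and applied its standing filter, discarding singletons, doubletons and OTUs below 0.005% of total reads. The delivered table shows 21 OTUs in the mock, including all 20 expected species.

The delivered table will be used for the primary analysis. Filtering becomes a concern when a mock comes out several-fold too rich and the threshold is pushed up to hide the surplus. That can cost natural samples their rare members while leaving the source of chimeras or contamination unaddressed. In this study the mock is within one OTU of its known composition under a mild filter fixed in advance. Nothing was tuned to achieve that agreement, and there is no reason to change pipeline or tighten the filter to remove the last extra.

We will exclude the mock, rarefy the swabs to equal depth and count observed OTUs. Habitats will be compared with a model that accounts for any swabs sharing a shore, and the difference will be given with a 95% confidence interval. As a routine sensitivity check, we will request tables at half and twice the cutoff and repeat the comparison.

The report will identify the additional mock OTU and present richness as a relative measure among these identically processed swabs.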